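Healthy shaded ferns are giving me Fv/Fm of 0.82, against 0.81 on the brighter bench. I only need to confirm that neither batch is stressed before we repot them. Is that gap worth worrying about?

No, that gap isn't worth worrying about, and you can go ahead and repot. Unstressed leaves typically give Fv/Fm of about 0.79 to 0.84, so both batches are comfortably in the healthy range. A difference of 0.01 is within ordinary variation between fronds, and plants in brighter light often read slightly lower anyway.

As long as the readings came from several plants in each batch, after about 20 to 30 minutes of darkness, there's no need to repeat them or run any statistics. Too little dark adaptation would tend to lower the values, so it wouldn't explain away a healthy result.

Fv/Fm can stay normal during mild water shortage or early root trouble, so have a quick look at the roots as each plant comes out of its pot. Healthy fern roots are often naturally brown and wiry, and only soft or sour-smelling ones need trimming.

A few things will help them settle:

- Water the day before, so that the root balls hold together and the fronds are fully hydrated.
- Go up just one pot size, using a moist, free-draining mix, since a large volume of wet compost encourages rot.
- Keep crowns at their original depth and leave any surface rhizomes uncovered.
- Keep both batches humid and out of direct sun for a week or two, and hold off feeding for about a month.

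If you'd like reassurance afterwards, today's readings make a useful baseline. Tag one mature frond on five or so plants per batch and measure it a week after repotting, at the same time of day, avoiding the spore patches. A small, temporary dip is no cause for concern. I'd only look into watering and light if values stayed below about 0.75 or kept falling, or if the fronds began to wilt.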